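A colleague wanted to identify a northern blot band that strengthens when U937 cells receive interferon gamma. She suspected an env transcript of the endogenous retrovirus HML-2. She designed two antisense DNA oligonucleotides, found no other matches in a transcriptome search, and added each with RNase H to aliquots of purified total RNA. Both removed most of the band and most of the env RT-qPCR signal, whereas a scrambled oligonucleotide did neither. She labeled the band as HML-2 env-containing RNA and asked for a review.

Her reading is sound, and the ordinary controls are enough to support it.

Depleting an endogenous retrovirus calls for wider checks when it happens in living cells and an inflammatory phenotype is credited to that family. There, unrelated families may also decline, possibly because reduced interferon or NF-κB signaling lowers transcription from their promoters. A sequence search would miss this, so other expressed families need measuring.

Here the oligonucleotides were added to purified RNA. Transcription and signaling ended at extraction, and cutting one transcript in a tube cannot turn down another family's promoter. The remaining risks are cleavage through partial base pairing and general degradation. A panel of distant families is unnecessary, and she can finish in the usual way.

1. Confirm that the search included repeat-derived transcripts and close relatives of HML-2, since those could pair with the oligonucleotides.
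2. Compare aliquots from the same preparation, including scrambled and no-enzyme controls incubated for the same time.
3. Check that the ribosomal bands remain intact, and reprobe for a housekeeping transcript to show equal loading.
4. Remove DNA before reverse transcription, use qPCR primers that flank each cleavage site, and include no-reverse-transcriptase wells.
5. Subtract the reference Ct from the env Ct to obtain ΔCt, then subtract the scrambled sample's ΔCt to obtain ΔΔCt. The intact fraction is 2^(−ΔΔCt).
6. Repeat with independent RNA preparations and report each oligonucleotide separately.

Two different oligonucleotides are unlikely to cut the same unintended transcript, so their agreement is good evidence of the band's identity. Provided the routine controls pass, the label can go into the figure as she wrote it.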